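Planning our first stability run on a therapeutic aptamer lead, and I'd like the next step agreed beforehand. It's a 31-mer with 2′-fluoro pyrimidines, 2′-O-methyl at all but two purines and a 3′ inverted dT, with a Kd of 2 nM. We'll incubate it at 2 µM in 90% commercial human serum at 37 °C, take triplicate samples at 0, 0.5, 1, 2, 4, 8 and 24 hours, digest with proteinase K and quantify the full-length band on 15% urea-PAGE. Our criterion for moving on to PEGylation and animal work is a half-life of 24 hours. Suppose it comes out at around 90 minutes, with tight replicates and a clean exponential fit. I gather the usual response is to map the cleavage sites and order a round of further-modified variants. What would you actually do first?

A 90 minute half-life would surprise me for this chemistry. The main serum endoribonucleases cut after pyrimidines and need the 2′ hydroxyl you have replaced, while the inverted dT blocks the dominant 3′ exonuclease. The two unmodified purines and the 5′ end are possible weak points, but before redesigning around them I'd want to know why the band faded.

The gel only tells you how much material was recovered and ran at full length. Binding to serum proteins could remove intact aptamer from that position, but proteinase K and urea should release it. Sticking to tubes is unlikely at 2 µM in so much protein. Cleavage during workup would affect the zero sample too, and wouldn't readily produce a decay that tracks incubation time. So I'd accept that the aptamer is probably being cut.

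That leaves the question of whose enzyme is cutting it. Commercial serum has a collection and storage history, and microbial contamination can leave nucleases that pass through sterile filters. Some of these need no 2′ hydroxyl and can attack 2′-fluoro RNA. An unrepresentative lot would give the same clean exponential as a real liability, and the replicates would be just as tight because they share a bottle. I can't say your serum has this problem, but nothing in the design excludes it. Mapping wouldn't reliably settle it either, since a contaminating enzyme also has preferred sites, and you could sacrifice 2 nM affinity protecting against something absent from patients.

I'm fairly confident the result would need confirming, though much less sure which way the check would fall. I would first repeat the time course with the same aptamer batch in the original lot alongside freshly drawn, aseptically prepared serum from two or three donors, without heat inactivation. If fresh serum also destroys it quickly, map the cuts and order variants. If it meets 24 hours there, take the existing lead on to PEGylation.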